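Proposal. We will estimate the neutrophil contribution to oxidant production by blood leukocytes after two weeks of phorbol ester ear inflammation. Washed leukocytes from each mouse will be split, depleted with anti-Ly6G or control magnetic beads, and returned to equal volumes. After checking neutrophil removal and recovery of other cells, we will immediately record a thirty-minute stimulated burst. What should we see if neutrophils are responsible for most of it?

Review. Assigning a function by removing one population calls for asking whether another could grow and cover the loss. That is a real issue in mice repeatedly injected with murinized anti-Ly6G, where monocytes can accumulate in blood and inflamed skin for reasons still unknown. Monocytes also make oxidants, so extra ones could make the neutrophil contribution look too small.

Such an increase requires a source of cells, or time for them to multiply. Your depletion takes place after the blood has left the animal, and the assay follows at once. Both aliquots start with the same monocytes, and neither can acquire more.

Expect the depleted aliquot to lose most of its signal if your hypothesis is right. The removal and recovery checks are sufficient, so compare equal volumes within each mouse as proposed.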